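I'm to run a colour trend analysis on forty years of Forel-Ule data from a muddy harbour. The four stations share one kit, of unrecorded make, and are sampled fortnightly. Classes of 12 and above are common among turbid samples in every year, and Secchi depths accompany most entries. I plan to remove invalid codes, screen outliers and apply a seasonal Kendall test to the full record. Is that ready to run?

With an unidentified kit, I have to ask whether its reach grew over time. If it did, early extremes would have been squeezed into lower categories, and their later appearance would pass for a real rise. In this field, that would mean crews using only the Forel set (1-11) before acquiring the Ule set (12-21), and I would report false browning.

Such a period would leave turbid years with almost nothing above 11. But this archive has plenty of high classes every year, and nobody can read those from the Forel set alone. Since the stations share a kit, that covers all four. The data establish that the Ule set was in regular use, whatever its make. I'll keep all forty years and run the plan as written.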